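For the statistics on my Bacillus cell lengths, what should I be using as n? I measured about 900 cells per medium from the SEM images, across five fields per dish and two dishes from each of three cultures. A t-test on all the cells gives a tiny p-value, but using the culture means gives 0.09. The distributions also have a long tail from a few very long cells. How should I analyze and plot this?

Your n is three independent cultures per medium. Cells, fields and dishes are subsamples that make each culture's estimate more precise. The test on all cells treats them as independent and so greatly overstates the evidence. The 0.09 comes from the right level, and means the difference is still uncertain, not that there is none.

I'd log-transform the lengths, since they're right-skewed, average the logs within each dish, and then average the two dishes to get one value per culture. Compare those with a paired t-test if each starter was split between media or the cultures were run as matched pairs on separate days, and with Welch's test otherwise. Back-transform the difference and its 95% confidence interval to report a ratio of geometric mean lengths. A mixed model with field nested in dish nested in culture is useful if counts are very uneven or you want to see where the variation arises. With Kenward-Roger or Satterthwaite degrees of freedom, it should give much the same answer.

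Keep the long cells, but look back at their images, because Bacillus chains can pass for single cells when septa are hard to see by SEM. Apply one rule to both media, and check with a membrane dye if needed. If filamentation matters, also report the fraction above a fixed length for each culture, labeled as exploratory. Long cells are more likely to cross the image edge, so excluding cut-off cells can underestimate that tail.

For the figure, use a SuperPlot, with individual cells as small, faint points on a log axis, colored by culture, and the three culture geometric means as large symbols on top. Join them if paired, and give both cell and culture counts in the legend.

If you need a firmer answer, more cultures will help far more than more cells. Around six per medium with 100 cells each is a reasonable starting plan, but set the number beforehand from your between-culture variation and the smallest difference you care about.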